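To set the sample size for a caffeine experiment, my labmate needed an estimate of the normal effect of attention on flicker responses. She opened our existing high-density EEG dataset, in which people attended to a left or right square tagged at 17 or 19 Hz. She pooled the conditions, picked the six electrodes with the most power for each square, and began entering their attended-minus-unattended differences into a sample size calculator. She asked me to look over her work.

Her electrodes could give a misleading sample size. Attention may act ipsilaterally even when the response peaks contralaterally, and pooling does not fix that mismatch. Its prevalence is unclear, so she should check the entire scalp with a cluster-based permutation test.

For each square, she should sum adjacent, same-sign paired t-values passing p < .05. She should compare their absolute sums against the maxima from at least 1,000 random sign flips of whole participant difference maps, correcting for both tags. To avoid inflating the effect size, she should measure each person's difference within clusters found from everyone else.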